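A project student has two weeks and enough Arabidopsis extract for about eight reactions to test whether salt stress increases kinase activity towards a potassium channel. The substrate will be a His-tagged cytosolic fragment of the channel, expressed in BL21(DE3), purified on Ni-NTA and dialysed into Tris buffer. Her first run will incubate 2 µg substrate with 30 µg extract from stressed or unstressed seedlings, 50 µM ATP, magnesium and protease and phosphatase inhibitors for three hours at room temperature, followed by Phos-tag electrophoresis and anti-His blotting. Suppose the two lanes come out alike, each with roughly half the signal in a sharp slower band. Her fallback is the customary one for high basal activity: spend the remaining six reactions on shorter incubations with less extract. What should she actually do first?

Shorter incubations with less extract would help if both extracts had driven phosphorylation to a plateau. Three hours makes that plausible, but why would it stop at half? Part of the substrate might be misfolded, the extract might exhaust 50 µM ATP, or residual phosphatases might balance the kinase. All are possible, yet each assumes that the extract made the slower band, and neither lane shows that. Unstressed extract is a control for stress, but says nothing about what the substrate looked like beforehand.

Could the band be a plant protein recognized by the antibody? That is unlikely to rival 2 µg of tagged substrate. Proteolysis is also a poor fit, since inhibitors are present and clipping usually gives faster bands.

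The bacterial preparation is harder to dismiss. BL21(DE3) lacks 6-phosphogluconolactonase, so it accumulates a reactive lactone that can modify protein amino termini, and common N-terminal His tags are particularly susceptible. The resulting phosphogluconoyl adduct carries a phosphate that could retard the protein on Phos-tag, and Ni-NTA purification and dialysis cannot be relied on to remove it. A fixed fraction of modified substrate would give a sharp band of equal strength whichever extract was added. I do not know her tag's position or sequence, and half would be a substantial level of modification, so this is a risk rather than a diagnosis. But if the band is already there, the fallback would spend all her remaining extract reproducing it, while checking takes a day or two and no extract.

She should first run the purified substrate alone on the same Phos-tag blot system, with and without alkaline phosphatase treatment, beside any leftovers from the first reactions. If the slower band is already present at similar strength, it is not evidence of plant kinase activity, and its loss with phosphatase would support a phosphate acquired in the bacteria. She should then obtain substrate that runs as one band, by dephosphorylating and repurifying it or changing the tag, before using more extract. If the untreated substrate already runs as one fast band, the shorter incubations are justified. I am confident that this check should come first.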